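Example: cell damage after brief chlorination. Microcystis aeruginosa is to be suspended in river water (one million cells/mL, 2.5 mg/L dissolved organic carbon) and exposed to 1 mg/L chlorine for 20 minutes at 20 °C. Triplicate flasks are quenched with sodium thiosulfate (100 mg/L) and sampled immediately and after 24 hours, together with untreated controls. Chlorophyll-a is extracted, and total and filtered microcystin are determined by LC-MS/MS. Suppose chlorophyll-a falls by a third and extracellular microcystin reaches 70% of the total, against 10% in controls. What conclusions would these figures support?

The first comparison is between chlorine supply and demand. A dose of 1 mg/L is about 14 µM, set against 2.5 mg/L dissolved carbon and roughly 10 mg/L of cell material. Much of it may be consumed within 20 minutes, so exposure will fall below the nominal 20 mg·min/L. Even a few mg·min/L can damage Microcystis membranes, however. Dissolved microcystin reacts more slowly, with a rough half-life of 10 to 30 minutes at a sustained 1 mg/L and ordinary river pH, and longer as the residual falls. Release can therefore outrun destruction.

One possible objection is that the extracellular percentage might rise merely because the total shrinks. Starting from 10 units outside and 90 inside, reaching 70% without release would require the internal pool to fall to about 4 units while the external pool remained untouched. Chlorine reaches dissolved toxin first, so this is implausible, and the measured totals would expose it.

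The quench is roughly 0.4 to 0.6 mM thiosulfate, a large excess that stops chlorination promptly. It is nevertheless a mild reductant at negligible osmotic strength, and is unlikely to make cells leak on this scale. Already injured cells can continue leaking afterwards, so the two sampling times should be reported separately. Control growth over 24 hours could also account for part of a chlorophyll gap, so the fall should be judged against the starting value.

The figures support substantial cell damage with release of intracellular microcystin: the cell-bound share drops from 90% to 30%. The loss of a third of the chlorophyll indicates pigment damage, but does not mean that only a third of the cells were injured, since leaky cells retain pigment. Any toxin destruction must be read from the absolute totals. Under these conditions, brief chlorination moves most of the remaining toxin into solution, where removing the cells will no longer capture it.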